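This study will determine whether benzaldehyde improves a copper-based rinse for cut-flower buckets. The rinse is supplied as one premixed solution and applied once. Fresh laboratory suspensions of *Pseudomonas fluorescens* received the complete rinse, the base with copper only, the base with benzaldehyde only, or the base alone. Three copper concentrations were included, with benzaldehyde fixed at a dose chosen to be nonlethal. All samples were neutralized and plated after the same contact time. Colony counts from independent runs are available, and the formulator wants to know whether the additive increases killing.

The analysis will be a standard two-factor comparison of log counts.

Order of addition matters when cells can meet an aldehyde before they meet copper, because pretreatment and simultaneous exposure can have opposite effects. A general claim about an aldehyde would therefore need both schedules. Here, previously unexposed cells receive both ingredients from one solution, just as the product delivers them. There is no interval to choose, and no pretreatment arm is needed.

1. Convert colony counts to colony-forming units per mL using the dilution and plated volume. Average technical replicates within each run, and treat the independent run as the unit of replication.

2. Record samples without colonies as below the detection limit. Carry them forward as bounds, without substituting zero.

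3. Confirm that benzaldehyde alone leaves counts close to those in the base, and that copper alone leaves countable survivors. Flag any copper concentration that kills too completely to reveal additional killing.

4. For each run and copper concentration, calculate I = log10(complete rinse / benzaldehyde only) − log10(copper only / base alone). Use controls from the same run, since copper killing can vary between days.

5. At each concentration, report the individual values, their mean and a 95% confidence interval based on variation between runs. Where some values are bounds, show those bounds in place of an ordinary mean. Apply Holm's correction to any significance tests across the three concentrations.

6. Interpret negative I as increased copper killing and positive I as reduced killing. A value of −1 means tenfold lower survival than the separate ingredients predict. A wide interval spanning zero is inconclusive.

7. Conclude that benzaldehyde improves killing where the negative sign repeats across runs and the corrected test supports it.

The conclusion will apply to the premixed rinse, with this organism and contact time.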